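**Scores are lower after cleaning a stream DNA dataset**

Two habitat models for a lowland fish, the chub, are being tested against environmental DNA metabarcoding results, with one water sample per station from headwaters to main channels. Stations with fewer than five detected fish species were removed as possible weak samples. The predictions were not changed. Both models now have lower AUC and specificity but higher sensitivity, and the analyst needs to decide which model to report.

Most people first tighten the cutoff, assuming that false absences remain. That can deepen the decline. Short species lists often come from headwaters, which the models already rate unsuitable for chub. Removing them discards easy true negatives and a few missed presences, leaving absences mostly in apparently good habitat.

**Confirm the cause.** Restore all stations and keep the thresholds set from training data. Among stations without chub, compare the percentages of poor and rich stations predicted suitable. A higher percentage at rich stations explains the lost specificity. Repeat among stations with chub to explain the sensitivity gain. The pattern is not established for every survey, so this check matters.

**Rescore in steps.** Begin with every station and raise the minimum by one species at a time to five, stopping earlier if either class becomes scarce. Record counts, prevalence, AUC, sensitivity, specificity and TSS (sensitivity + specificity − 1). Precision can rise merely because prevalence does.

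**Choose the model.** Compare the two on identical stations and look for a stable ranking. Favour sensitivity, since nondetections stay uncertain, but check TSS and AUC for overprediction. Lower AUC after filtering does not by itself condemn either model or the filter.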